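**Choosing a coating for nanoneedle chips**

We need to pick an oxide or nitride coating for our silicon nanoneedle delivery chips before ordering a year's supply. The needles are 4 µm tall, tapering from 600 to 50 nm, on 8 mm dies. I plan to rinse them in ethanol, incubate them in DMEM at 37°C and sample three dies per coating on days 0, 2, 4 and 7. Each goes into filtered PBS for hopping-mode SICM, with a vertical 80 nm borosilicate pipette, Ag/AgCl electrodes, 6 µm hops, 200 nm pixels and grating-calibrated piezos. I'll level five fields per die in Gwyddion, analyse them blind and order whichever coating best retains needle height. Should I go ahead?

The decision rests on whether the height SICM reports follows the true height as the needles change shape. Your 6 µm hops should clear 4 µm needles, and the grating calibrates piezo travel. Levelling should also be harmless if you fit only the floor between needles. None of this shows that the pipette finds the apex.

A 50 nm tip is narrower than both your pipette opening and your pixel spacing. The nearest approach can miss it by about 140 nm, and even a centred tip may block too little current to stop the descent before contact. On a near miss, the pipette slides down beside a wall only about four degrees from vertical, which it senses poorly. As a rough geometric estimate, every 50 nm of lateral clearance lets it drop several hundred nanometres, and it could bend or break the needle on the way. A broad grating step would reveal none of this.

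That error would not necessarily cancel between coatings or days. A needle that loses its fine tip becomes blunter and easier to detect, so its apparent height could hold steady or even rise. One that thins while staying tall could appear to collapse. You could therefore get tidy, reproducible curves favouring the coating that erodes more. Finer pixels would reduce the misses, but would leave the weak sensing of sharp tips.

I think the risk of a misleading ranking is substantial, although I can't predict its direction. Keep the incubation and sampling schedule, but base the order on tilted or cross-sectional SEM of dies rinsed free of salt and dried, including day 0. Solid silicon needles of this shape should tolerate drying, and the same images will give you tilt-corrected height and show any thinning that height alone would hide.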